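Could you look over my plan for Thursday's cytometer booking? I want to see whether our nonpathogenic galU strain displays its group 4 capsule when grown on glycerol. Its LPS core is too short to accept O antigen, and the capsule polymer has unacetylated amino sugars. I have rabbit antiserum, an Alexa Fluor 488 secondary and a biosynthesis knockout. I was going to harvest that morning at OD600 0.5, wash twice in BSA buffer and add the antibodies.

Harvest on Wednesday and fix the unwashed cells first. Resuspend one gently spun pellet to 2 × 10^7 cells/mL in PBS with 0.5% formalin, leaving out BSA, and rotate overnight at room temperature. Wash and stain on Thursday.

Stained alive, your strain could look faint or erratic despite making capsule. The amino sugars probably let formaldehyde fasten the loose chains down, and antiserum can still bind afterward. Evidence beyond one polymer is lacking, so include live samples, with your knockout and preimmune serum under both treatments.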